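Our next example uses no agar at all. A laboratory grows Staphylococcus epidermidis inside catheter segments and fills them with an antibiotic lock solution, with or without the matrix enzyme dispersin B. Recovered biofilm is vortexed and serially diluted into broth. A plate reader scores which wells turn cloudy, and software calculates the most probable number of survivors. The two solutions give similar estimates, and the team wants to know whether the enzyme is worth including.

A well turns cloudy whether it receives one living cell or a cluster of fifty. The software therefore estimates N/k, the number of viable cells divided by their mean number per viable particle. If the enzyme shrinks clusters tenfold, it can conceal a full log of additional killing. Vortexing every tube identically will not fix that.

First, run four sets of segments: vehicle, V; enzyme alone, E; antibiotic alone, A; and the combination, C. If several species are present, enumerate each separately.

Second, take mean log10 estimates and calculate E − V. A positive value hints that clusters are splitting. Zero does not clear the enzyme, because released cells may have drained away, so assay the lock fluid and flushes too, after removing the drug.

Third, calculate (C − A) − (E − V) and its confidence interval. A negative answer favors enhanced killing, provided that splitting inflates the estimates about equally with and without antibiotic.

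Fourth, image the surface, middle, and base of the biofilm, since effects vary with depth. Compare cluster areas and single-cell numbers, and stain the target polysaccharide to confirm that it was digested.

Fifth, and this matters most, put the suspensions you actually dilute under the microscope. If they are unequally clumped, wash out the antibiotic, divide samples from all four sets, and mildly sonicate one half. Choose a setting at which estimates stop climbing and a dispersed control culture loses no viability. Then verify that particle sizes agree across the sets. Both this recovery step and the subtraction are reasoned proposals, so validate them with your own catheters.

If the estimates still agree at matched dispersion, you have found no detectable extra killing. If total counts fall despite dispersal, you are probably underestimating the benefit. Without the checks, say only that recoverable counts were similar and that cluster breakup might have concealed an effect.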